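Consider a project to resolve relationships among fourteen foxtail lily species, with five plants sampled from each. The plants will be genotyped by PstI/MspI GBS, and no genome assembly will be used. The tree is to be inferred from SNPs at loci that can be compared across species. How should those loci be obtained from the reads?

Start with what each plant supplies. Digestion yields reads that begin at fixed sites, and ustacks reduces them to one consensus per locus. A locus shared by sixty plants therefore appears as about sixty identical or similar sequences, which must be recognised as one tag.

Ordinarily cstacks does this. Yet in a diverse, multi-species plant panel it can miss most of the shared tags, even with PstI/MspI. Whether depth plays a part in that case is not known, so light sequencing is no assurance. Foxtail lilies may or may not be affected.

Now observe that grouping similar sequences is exactly what ustacks does to reads. We can therefore present the consensus sequences as reads, pooling them in a FASTQ file with dummy qualities. Each needs its sample's name so that presence can be counted afterwards. A valid variant may occur only once in this file, so the minimum stack depth must be -m 1. Different species call for some tolerance of mismatches, and -M 2 -N 4 is a practical place to begin tuning.

Only widely shared tags allow broad comparison, so count the distinct plants in each cluster and require 50% or 70% presence.

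Next consider alignment. A SNP is detected when differing reads meet at one reference position. Two nearly identical tags can divide those reads between them, which is the likely reason such tags hide SNPs. It follows that we should run blastn of all retained tags against one another and keep one per group at 98% identity or above.

Finally, test both merges on a subset containing the deepest libraries and most distant species, holding mismatch and presence settings equal. Comparable counts mean that either will serve. If ustacks recovers almost every cstacks tag and adds many others, screen the additions for repeats and excess heterozygosity. For the lilies, take the collapsed ustacks reference as the default, align the reads to it, and infer the tree from those SNPs.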